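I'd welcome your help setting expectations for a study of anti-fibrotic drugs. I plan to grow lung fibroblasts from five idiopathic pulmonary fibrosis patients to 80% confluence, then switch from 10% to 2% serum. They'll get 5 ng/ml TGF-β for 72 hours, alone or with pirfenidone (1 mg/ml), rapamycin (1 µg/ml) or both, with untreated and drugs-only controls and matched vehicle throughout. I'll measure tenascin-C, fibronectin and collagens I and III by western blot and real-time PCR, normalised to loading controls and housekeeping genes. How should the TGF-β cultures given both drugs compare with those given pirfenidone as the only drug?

TGF-β should raise all four matrix markers over 72 hours, through Smad-driven transcription supported by mTOR-dependent protein synthesis. Pirfenidone at 1 mg/ml, about 5 mM, usually blunts this response without abolishing it. Rapamycin at about 1 µM is ample to inhibit the rapamycin-sensitive outputs of mTORC1, so it acts at a partly separate point and has some remaining response to work on. It inhibits 4E-BP1 phosphorylation incompletely, however, and that branch matters for collagen synthesis, so I wouldn't expect a dramatic extra effect.

These concentrations are high enough to make one wonder whether lower markers could just mean dying cells. For that to explain the comparison, adding rapamycin would have to injure the cultures enough to lower matrix expression relative to the reference proteins and transcripts. That is unlikely here. Both drugs mainly slow fibroblast growth at these doses, and nearly confluent primary fibroblasts tolerate three days in 2% serum well. Both arms contain the same pirfenidone, and normalisation accounts for having somewhat fewer cells. Your drugs-only wells would also reveal any substantial rounding or detachment. I would read a normalised decrease as reduced matrix expression.

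Donors will probably differ considerably in how strongly they respond to TGF-β, so compare treatments within each patient and treat the five patients as your replicates. Protein and RNA need not move equally, because rapamycin acts largely on translation. With five donors, a small additional decrease may not reach significance for every marker.

Overall, expect pirfenidone alone to bring tenascin-C, fibronectin and collagens I and III partway back towards untreated levels, and the combination to bring them modestly lower still. The added benefit will probably be uneven, with some markers clearly lower and others about the same as with pirfenidone alone.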